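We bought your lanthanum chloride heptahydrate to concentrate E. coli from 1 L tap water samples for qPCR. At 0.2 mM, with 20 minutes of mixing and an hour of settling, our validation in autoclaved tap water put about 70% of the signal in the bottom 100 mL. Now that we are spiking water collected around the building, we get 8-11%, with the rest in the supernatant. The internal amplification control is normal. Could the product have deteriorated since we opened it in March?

Deterioration is unlikely. The salt absorbs moisture but is otherwise stable. Finding 8-11% of the signal in 10% of the volume means nothing is being concentrated, and I suspect the water. Lanthanum can work in autoclaved tap water yet fail in fresh, so validate in the water you will actually test.

1. The likeliest cause is too little alkalinity for good floc, though the mechanism is uncertain. Dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding the 0.2 mM lanthanum. Adjusting pH between 7 and 9 is no substitute.
2. Residual chlorine, which autoclaving reduces, may damage the spike and release DNA that settles poorly. Add about 20 mg/L sodium thiosulfate before spiking.
3. Organic matter or polyphosphate from water treatment may keep the floc dispersed. Try 0.5 and 1 mM lanthanum, maintaining the pH.

To tell these apart, split one building sample into five jars: untreated, autoclaved, 20 mM bicarbonate, thiosulfate, and both additives. Spike each and dose with 0.2 mM lanthanum. Shine a torch through from the side to spot floc, but judge by qPCR of both layers, aiming for over 60% of the signal in the bottom tenth.

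Good recovery in the autoclaved jar clears the product. If all five fail, repeat your original validation with freshly made lanthanum stock before replacing the bottle.

If recovery still varies between taps, filter each litre through a 0.22 µm membrane and extract that directly.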